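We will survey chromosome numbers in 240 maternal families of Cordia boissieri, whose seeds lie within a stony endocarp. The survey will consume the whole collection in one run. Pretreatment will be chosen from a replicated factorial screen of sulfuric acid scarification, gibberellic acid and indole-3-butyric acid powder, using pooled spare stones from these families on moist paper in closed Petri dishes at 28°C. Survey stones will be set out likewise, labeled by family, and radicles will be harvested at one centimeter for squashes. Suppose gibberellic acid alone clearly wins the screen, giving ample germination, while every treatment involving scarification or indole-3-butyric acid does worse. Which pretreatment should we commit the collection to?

With only one run, we need to know whether winning the screen predicts getting root tips in the survey. The screen uses stones from the same families, on the same paper, in the same closed dishes at the same temperature. Any acid residue or auxin that lingers around the seed, where soil might have let it disperse, will linger in the survey too. So even if the losing treatments fail only because of the dishes, their failure applies to us. The stony endocarp makes scarification tempting, but ample germination without it shows that we do not need it, and the factorial design has already tested the combinations.

Next, gibberellic acid reaches the seedling. It can produce spindly shoots and plants that establish poorly, but we harvest radicles at one centimeter, before either matters. At that stage the root tip is normally dividing actively on seed reserves. Gibberellic acid is not a spindle poison, and we have no good reason to expect a germination treatment with it to change chromosome number or abolish those divisions.

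Pooling does hide differences among families, and some may germinate poorly. However, the pool represents the collection we are surveying, and nothing suggests that a treatment that does worse overall would rescue those families. Screening all 240 separately would consume stones in pursuit of a speculative gain, and because the survey dishes are labeled, any failures will appear as identifiable gaps. A stone may also yield more than one seedling, but those seedlings share a mother, so the family assignment holds through to the squash.

The remaining risk is the ordinary one of missing a few poorly germinating families, and it does not favor another treatment. We should commit the collection to gibberellic acid alone, applied as it was in the screen.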